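Why do promising candidates fail after screening? A drug dried together with cellulose can show excellent solubility yet be released more slowly than from a dry mixture. It probably becomes lodged in the insoluble filler, an obstacle that solubility testing never probes.

Pepper embryos raised on sucrose produce a satisfactory number of plantlets, but these have weak taproots and often die when potted, which the count gives no hint of. Each screen ends before the real difficulty begins.

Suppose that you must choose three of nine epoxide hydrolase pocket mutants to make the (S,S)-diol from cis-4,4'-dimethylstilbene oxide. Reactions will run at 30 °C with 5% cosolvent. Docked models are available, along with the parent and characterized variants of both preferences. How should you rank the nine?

Counting near-attack conformations would also end too early. Poses correspond to solubility or plantlet numbers, and barrier crossing to release or survival. With aryl rings on the reacting carbons, the deciding clashes and orbital overlap apparently arise only in the transition state, so even well-sampled counts can pick the wrong enantiomer as often as the right one. Compare transition states instead.

1. Cut a 300–350-atom active-site cluster for each protein.
2. Optimize the reactant and both transition states with B3LYP-D3(BJ)/6-31G(d,p).
3. Add zero-point and SMD corrections (dielectric constant 4) to 6-311+G(2d,2p) energies.
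4. Require correct preferences for the characterized variants, and let their errors define ties.
5. Choose the largest gaps favouring (S,S), checking that the barriers remain accessible.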